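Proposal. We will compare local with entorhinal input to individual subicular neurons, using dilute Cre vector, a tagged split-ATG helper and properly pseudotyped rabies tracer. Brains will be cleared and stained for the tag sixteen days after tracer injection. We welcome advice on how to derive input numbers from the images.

Review. Your counts depend on an off state that nobody has measured. Suppression usually leaves a remainder, which abundance can magnify. Bacterial T7 promoters, for instance, keep expressing under saturating repressor, especially when polymerase is plentiful.

Your helper probably does likewise without Cre, supplying enough TVA receptor for tracer entry but no detectable tag. Even with your reagents, such cells can rival one starter's local inputs. Distant regions are spared, so you would overstate local connectivity.

Please include several no-Cre mice, matched for batches, doses, coordinates, imaging and sixteen-day survival, and confirm that they lack entorhinal labelling. Subtract their mean from local counts only. Repeat with the highest control count, retaining only conclusions that hold. Keep any brain that fails to exceed that count, and report its local labelling as indistinguishable from background.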